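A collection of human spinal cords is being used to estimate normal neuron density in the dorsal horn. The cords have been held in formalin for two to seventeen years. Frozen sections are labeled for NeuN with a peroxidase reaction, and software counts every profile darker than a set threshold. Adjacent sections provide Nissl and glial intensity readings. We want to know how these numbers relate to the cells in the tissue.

Select an antibody that demonstrably labels the oldest cords, then compare specimens of similar fixation duration. Both rules follow from how the signal forms. With development and imaging held constant, write approximately

S = P × A(t),

where S is signal above background, P is the original amount of protein, and A(t) is that particular antibody's detection efficiency after t years.

A neuron is counted only if S exceeds the threshold. When A approaches zero, intact neurons vanish, and no statistical adjustment recovers them. Clonality does not predict A. In cortex, it is high at one year for rabbit monoclonal ab177487 but near zero from five, while for mouse monoclonal ab104224 it stays useful through twenty. Hence begin with Abcam ab104224 at 1:5,000.

Next, S₁/S₂ equals P₁/P₂ only when the efficiencies cancel, which is why durations should match. Dividing by another stain will not substitute, because each has its own curve: NeuN, Iba1 and Nissl slope downward, while GFAP may slope upward.

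These patterns are not uniform across laboratories, and cord may differ from cortex. Check by staining both storage extremes and plotting donor means against t.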